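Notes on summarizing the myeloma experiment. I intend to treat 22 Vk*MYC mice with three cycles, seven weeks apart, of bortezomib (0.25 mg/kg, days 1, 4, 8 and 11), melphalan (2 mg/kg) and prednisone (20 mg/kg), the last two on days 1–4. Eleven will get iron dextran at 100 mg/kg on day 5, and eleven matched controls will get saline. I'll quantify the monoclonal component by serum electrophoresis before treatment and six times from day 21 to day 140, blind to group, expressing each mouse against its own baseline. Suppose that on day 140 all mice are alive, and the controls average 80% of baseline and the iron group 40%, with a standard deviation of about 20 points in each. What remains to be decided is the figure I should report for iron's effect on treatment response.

Your readout is a serum protein, so I first considered whether it could fall while the marrow stayed full. Iron would have to halve secretion per cell for weeks, or favour nonsecreting cells. Bortezomib can select against heavy secretors, but both arms receive it, and the M-spike is a well-established measure of burden in this model. With day 140 about a month past the last treatment, transient suppression is unlikely to explain the gap.

Iron dextran also does more than deliver iron. It can colour serum and load macrophages and the liver, and saline doesn't control for the carrier. However, even if you give it every cycle, 37 days separate the last dose from the final bleed, ample time to clear it from serum. Neither dextran nor a modest albumin shift is likely to halve a discrete band.

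I would report that adding iron dextran lowered the day-140 monoclonal component by a further 40 percentage points of baseline, with a 95% confidence interval of about 22 to 58 (standard error 8.5, eleven mice per arm). That is a 60% reduction versus 20%, leaving half the control level, with no deaths to bias the comparison.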